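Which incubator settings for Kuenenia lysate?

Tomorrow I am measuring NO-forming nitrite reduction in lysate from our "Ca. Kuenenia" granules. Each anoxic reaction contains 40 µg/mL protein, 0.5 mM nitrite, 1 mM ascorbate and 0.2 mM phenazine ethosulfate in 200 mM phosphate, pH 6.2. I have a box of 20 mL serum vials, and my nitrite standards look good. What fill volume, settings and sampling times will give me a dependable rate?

Best answer: Most people would put the vials on an orbital shaker to drive off NO, but shaking has been found to reduce activity in Kuenenia assays. You could end up reporting too low a rate, so switch the platform off.

What does help is plenty of headspace, presumably because it relieves NO inhibition. Fill each vial with just 0.3 mL. From such a shallow pool, NO should leave unaided within minutes, which is fast enough for your dilute lysate.

Park the sealed vials at 30 °C, protected from light, and measure nitrite at 0, 45, 90, 135 and 180 minutes. Treat lysate-free vials identically. Fit the straight portion of the decline, subtract the background loss, and divide the rate in µM/s by 0.040 mg/mL for nkat/mg. If the curve flattens early, halve the protein.

Support for the shaking effect is slim, and explanations such as surface damage to protein or oxygen uptake are untested. You can check with matched moving and stationary vials, giving each set blanks. Unless moving wins, stay stationary.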